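# Titrate the drug before judging sensor dependence

When testing whether a drug signals through a sensor, people usually apply one high dose and expect a resistant, sensorless mutant to stay silent. In *Aspergillus fumigatus*, the fludioxonil-resistant ΔnikA mutant still induces the SakA kinase targets *catA*, *dprA* and *dprB* at 10 µg/mL, though incompletely. At 0.1 and 1 µg/mL, wild type induces them and the mutant does not. The high dose alone partly conceals the dependence on NikA.

On unquantified blots, SakA phosphorylation visibly rises in the mutant only at the high dose, although its elevated baseline could hide small rises at lower doses.

The high-dose transcript response needs SskA and SakA when NikA is present. The cause of the bypass isn't established: excess drug may reach another input at or above SskA. NikA could instead just make a single response faster or more sensitive, so don't dismiss the bypass as an artifact.

This pattern holds for Afs35-background mycelium grown for 18 hours in glucose minimal medium with 0.1% yeast extract and treated for 15 minutes. In 9-hour cultures in AMM medium treated for 2 minutes, phosphorylation requires NikA even at 10 µg/mL. High fungicide doses also trigger phosphorylation without this sensor in *Neurospora crassa* and *Cochliobolus heterostrophus*. Whether the pattern extends to unrelated drugs and sensors isn't established, so check your own system.

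1. Titrate in both wild type and mutant, using vehicle, your usual dose, and tenfold and hundredfold dilutions. Measure at least one target transcript. For fludioxonil, 0.1 and 1 µg/mL reveal the dependence that 10 µg/mL obscures. Include a time course to catch a delayed response.

2. If you then need to reset the range, first try about 1, 10 and 100 times the wild-type IC90, the concentration that inhibits growth by 90%. For fludioxonil, this is roughly 0.1 µg/mL on plates. This scaling isn't established as a rule, and plate values may not transfer to liquid culture.

3. For the full comparison, start with both phosphorylation and transcripts, comparing each strain with its own vehicle control and with untreated wild type. Confirm that wild type responds. Baselines can differ: untreated ΔnikA shows raised phosphorylation but normal transcript levels.

4. Assay growth separately. ΔnikA resists 0.03 and 0.1 µg/mL fludioxonil, whereas ΔsskA and ΔsakA are as sensitive as wild type.

Let the titration decide. If the mutant never responds while wild type does, keep your usual dose. If it matches wild type down to doses where both stop responding, conclude that the response doesn't need the sensor. If it responds only at the high dose, judge dependence at lower doses that still activate wild type.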